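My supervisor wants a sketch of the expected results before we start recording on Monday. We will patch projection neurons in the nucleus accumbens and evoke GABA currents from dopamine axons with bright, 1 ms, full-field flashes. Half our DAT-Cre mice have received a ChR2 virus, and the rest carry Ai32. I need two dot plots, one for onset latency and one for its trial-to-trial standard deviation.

I'll draw the Ai32 latencies higher, since weaker expression probably brings axons to threshold later. My impulse is to raise their jitter too, but a strong flash should impose nearly the same delay on every sweep, and SD(L + c) = SD(L). So the second plot gets two low, overlapping clouds at the same height. The evidence behind this is limited, and small differences remain possible. I'll check by timing onsets in single sweeps, then comparing the per-cell means and the per-cell standard deviations separately between routes.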